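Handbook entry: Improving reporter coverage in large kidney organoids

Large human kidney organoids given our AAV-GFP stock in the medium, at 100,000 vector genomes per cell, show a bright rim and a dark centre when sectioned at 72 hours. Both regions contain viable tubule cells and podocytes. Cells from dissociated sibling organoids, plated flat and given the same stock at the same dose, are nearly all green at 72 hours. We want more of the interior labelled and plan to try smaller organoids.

1. Note the flat-culture result. An unsuitable capsid is suspect when even fully exposed kidney cells label poorly, and that calls for comparing serotypes, starting with AAV6. Here nearly all exposed cells turn green, so keep the stock.
2. Grow smaller organoids as planned, because a dark core of otherwise susceptible cells points to limited access.
3. Recount the cells and keep the dose per cell and timing unchanged, so that size is the variable tested.
4. Section again to judge the improvement, since surface brightness can hide unlabelled cells.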